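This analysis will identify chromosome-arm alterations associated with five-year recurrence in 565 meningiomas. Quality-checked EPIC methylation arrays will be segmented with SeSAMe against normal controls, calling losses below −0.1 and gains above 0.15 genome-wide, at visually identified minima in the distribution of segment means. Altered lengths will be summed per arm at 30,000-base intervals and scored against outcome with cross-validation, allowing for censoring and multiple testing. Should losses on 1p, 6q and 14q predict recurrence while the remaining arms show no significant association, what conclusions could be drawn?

Suppose we reach the wrong list of arms even though array quality and cross-validation look fine. Working backwards, we find that every fold inherits the same copy number calls, so a poor intensity cutoff could go unnoticed. Could it hide prognostic changes?

On an ideal log2 scale, −0.1 corresponds to a single-copy loss in roughly 13% of cells, and 0.15 to a gain in roughly 22%. Array compression raises those fractions, but meningiomas are generally tumour-rich, so clonal changes should clear both cutoffs comfortably. The cutoffs also sit at minima in the distribution, where modest adjustments reclassify few segments, and they were chosen from intensities rather than outcomes. To lose an important arm, we would need most of its prognostic signal to lie in small subclones or in the depth of the change. That is possible for focal events, such as homozygous CDKN2A/B deletion, which summed length would represent poorly. It is unlikely to overturn the broad arm-level picture, and misclassification unrelated to outcome would tend to weaken associations rather than create these three.

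We could also go wrong in reading the result. These losses often occur together and are enriched in higher-grade tumours, so their separate effects could shrink considerably after adjustment. That matters for claims of independence or cause, but leaves their association with recurrence intact.

We can therefore conclude that 1p, 6q and 14q losses are prognostic markers of five-year recurrence in this cohort, with internal validation and a good fit to known meningioma biology. The remaining arms showed no detectable association under these definitions, which leaves room for rare, modest or focal effects. Before claiming added clinical value, we would model the three jointly with grade, extent of resection and radiotherapy, then test them in an external cohort.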